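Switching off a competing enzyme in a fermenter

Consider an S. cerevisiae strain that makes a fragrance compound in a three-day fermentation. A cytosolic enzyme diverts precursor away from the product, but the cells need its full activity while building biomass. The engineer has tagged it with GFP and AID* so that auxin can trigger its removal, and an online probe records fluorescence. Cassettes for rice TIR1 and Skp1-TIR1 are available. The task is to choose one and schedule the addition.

A long process that depends on normal enzyme levels beforehand favours Skp1-TIR1. Reasoning from ligase assembly, or from fission yeast, would mark the fusion as faster and leakier. In budding yeast the order can be reversed. Plain TIR1 acts sooner but may remove about a third of the target before induction. The fusion largely preserves it and needs around three hours for cytosolic depletion, a small delay in a three-day run.

Express each receptor from a medium-strength promoter. In auxin-free cultures of equal density, subtract background and calculate leak = 1 − F(receptor)/F(no receptor), using the same tagged enzyme throughout. Add 1 mM NAA in early log phase and follow F(t)/F(0), correcting for biomass and treating the receptor-free control too. Retain the least leaky design that is fast enough.

Next, compare uninduced tagged and untagged strains for product formation, since healthy growth does not show that a tag is harmless. Test induction before and after the diauxic shift, as timing can change titre substantially. The receptor ranking rests on limited reporter data, so verify it in the vessel.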